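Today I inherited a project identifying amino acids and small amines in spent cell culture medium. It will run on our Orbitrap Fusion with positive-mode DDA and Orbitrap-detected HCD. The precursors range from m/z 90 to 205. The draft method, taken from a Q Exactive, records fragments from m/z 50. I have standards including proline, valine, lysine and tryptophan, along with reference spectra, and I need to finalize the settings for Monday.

Moving a method to the Fusion can cause trouble when the required fragments exceed roughly five times the first mass, because those ions may be poorly detected. With a start of 50, that affects precursors above about m/z 250. A method for metabolites of many sizes would therefore start near 85 and collect the smaller fragments separately.

My largest precursor is 205, and these ions are singly charged, so all their fragments fall below that limit. I will keep 50. Raising it to 85 would discard proline's fragment at 70, valine's at 72 and lysine's at 84, all of which I need.

First, I will calibrate the instrument and enter a fixed first mass of 50. One MS2 range will cover the whole project, with no extra injection.

Second, I will run the standards with our usual ion filling settings and record their retention times and diagnostic fragments.

Third, I will tune collision energy, starting with stepped normalized values of 10, 30 and 50%. A surviving precursor at about 15–45% of the base peak usually indicates an informative spectrum. If the precursor dominates and fragments are scarce, I will raise the energy, and if only tiny fragments remain, I will lower it.

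Fourth, I will compare each standard head-to-tail with its reference over the mass range they share. I will look at tryptophan individually, since it is my heaviest compound.

Fifth, I will acquire the samples with blanks and pooled quality controls, and assign identities from precursor mass, retention time and fragment agreement.

The fivefold figure rests on little evidence, and other labs have had mixed results. If heavier analytes are added later, I will check it by running a heavy standard from 50 and 85 under otherwise identical conditions and comparing absolute intensities. For Monday, the draft scan range stands.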